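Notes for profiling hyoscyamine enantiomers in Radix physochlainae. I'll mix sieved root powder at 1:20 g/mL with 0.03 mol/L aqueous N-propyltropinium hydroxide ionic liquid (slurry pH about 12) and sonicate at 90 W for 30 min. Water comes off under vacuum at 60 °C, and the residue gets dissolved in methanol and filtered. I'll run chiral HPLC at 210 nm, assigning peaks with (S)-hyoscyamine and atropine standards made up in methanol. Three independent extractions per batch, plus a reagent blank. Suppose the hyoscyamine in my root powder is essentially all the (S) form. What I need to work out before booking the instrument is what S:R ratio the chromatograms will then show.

The stereocentre of hyoscyamine carries a hydrogen next to both an ester carbonyl and a phenyl ring. Base removes it to give a planar enolate, which reprotonates from either face. This ionic liquid is a hydroxide, and pH 12 means roughly 0.01 mol/L of free base.

Thirty minutes of sonication might cause only partial racemization, but the workup is harsher. Evaporation at 60 °C concentrates the nonvolatile hydroxide around the alkaloid, and any remaining base keeps acting in methanol. Preserving the original ratio would require little exchange through all three stages, which is unlikely.

Hydroxide also hydrolyses the ester to tropine and tropic acid, so losses could be severe. Standards prepared in plain methanol escape both reactions, while replicate extractions would simply reproduce the artefact.

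The chromatograms should therefore show a large (R) peak, probably approaching 50:50 S:R, with reduced total area, even though the root contains essentially pure (S). The exact ratio depends on time and temperature. Before booking, switch to cold, mildly acidic aqueous methanol or a neutral salt of the ionic liquid, and carry an (S)-hyoscyamine spike through the entire procedure to confirm recovery and retained configuration.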